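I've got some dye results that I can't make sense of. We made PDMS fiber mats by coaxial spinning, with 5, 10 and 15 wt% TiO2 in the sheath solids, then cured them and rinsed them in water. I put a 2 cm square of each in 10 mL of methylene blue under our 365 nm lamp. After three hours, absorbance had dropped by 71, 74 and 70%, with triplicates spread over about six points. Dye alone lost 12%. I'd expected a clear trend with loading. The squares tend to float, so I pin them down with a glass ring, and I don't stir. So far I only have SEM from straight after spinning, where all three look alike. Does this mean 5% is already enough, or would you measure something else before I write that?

I wouldn't write that yet. The TiO2 was in the sheath, so the rinse probably removed much of it, perhaps leaving similar amounts on all three. Dye adsorption or slow diffusion in unstirred liquid could also flatten the trend, and your differences are within the scatter.

- Check what remains first, using SEM with EDS for titanium on rinsed mats. Ashing would mislead because PDMS leaves silica.
- Look for fused fibers in those images too. ZnO in the sheath can leave a nearly airtight film after curing and rinsing, despite normal as-spun fibers and good dye removal. TiO2 may or may not do the same, so check airflow if the mats need to breathe.
- Run each loading in the dark for three hours, plus a TiO2-free mat under the lamp, all with the ring. Losses near 70% there would mean little of this is photocatalysis.
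- Repeat with stirring. Prewet the squares with ethanol and exchange into water, since floating suggests trapped air. Equilibrate in dye in the dark, then sample every 20 to 30 minutes under UV and compare rate constants.

If the titanium is low or similar throughout, or the fibers have fused, cure and rinse plain mats, then attach TiO2 by UV grafting or after plasma treatment to get a real loading series. If the titanium rises with loading while stirred rates stay level and beat the controls, you can say 5% is enough under these conditions.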